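Blood sugar can stay low for a whole day in brain-injured newborn mice given semaglutide, at a dose where its relative exendin-4 causes no such fall. That probably cancels semaglutide's protection, which appears at a lower dose with glucose support. I take from this that treating candidates identically can leave one outside its useful range.

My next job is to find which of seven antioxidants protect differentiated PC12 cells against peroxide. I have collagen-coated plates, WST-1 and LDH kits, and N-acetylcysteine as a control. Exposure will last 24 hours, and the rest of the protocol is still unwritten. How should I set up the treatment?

I'd vary dose anyway, but all seven would still share a medium, and I could discard one for that alone. In SH-SY5Y cells, DMEM with 1% serum can mask carnosic acid protection that Neurobasal reveals without pretreatment, while N-acetylcysteine works regardless. For PC12 this is only a suspicion. With the cause unknown, I also have nothing like blood sugar to monitor, so I must compare media directly.

I'll run that DMEM beside serum-free Neurobasal-A with 0.4% antioxidant-free B27, switching a day early, once I know the cells tolerate it. In each, I'll check compound toxicity, titrate peroxide to equal injury and try 5 µM carnosic acid. A compound-by-medium interaction should show whether the choice matters.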